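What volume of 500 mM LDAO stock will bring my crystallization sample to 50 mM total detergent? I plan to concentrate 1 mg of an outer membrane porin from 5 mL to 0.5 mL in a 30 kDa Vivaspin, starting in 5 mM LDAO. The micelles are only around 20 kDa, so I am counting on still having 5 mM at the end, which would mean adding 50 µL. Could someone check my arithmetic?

The arithmetic is fine, but 50 µL would overshoot. LDAO passes that polyethersulfone device freely at 0.5 mM, but from 5 mM, a tenfold spin raises it three- to fourfold even without protein. Expect about 15 to 20 mM free detergent. Retention depends on starting concentration and device, so small micelles are no assurance of passage.

Spin your buffer alone tenfold in the same model at the same temperature. Assay feed and retentate, for instance by proton NMR against 1 mM DSS, comparing integrals per proton and correcting for dilution. Multiply the retentate concentration by 0.5 mL to estimate the free amount, probably 7.5 to 10 µmol. Then add what the porin binds, usually under 2 g per gram, or up to about 9 µmol here. Confirm the total once on real concentrate, because protein or lipid may change retention.

The stock volume in mL is (25 µmol − µmol present) / 450 mM. Finding 15 µmol, say, would call for just 22 µL. Hold off on the stock until you have your own measurement to put into that formula.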